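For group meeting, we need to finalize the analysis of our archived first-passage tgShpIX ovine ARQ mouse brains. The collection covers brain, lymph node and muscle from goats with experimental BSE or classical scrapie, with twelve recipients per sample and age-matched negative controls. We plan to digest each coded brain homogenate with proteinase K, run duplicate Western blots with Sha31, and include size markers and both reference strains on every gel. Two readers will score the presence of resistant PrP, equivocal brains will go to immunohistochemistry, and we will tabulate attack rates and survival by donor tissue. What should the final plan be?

We are asking whether each goat tissue transmitted disease, so the main issue is whether a mouse could be wrongly called positive or negative. Sha31 recognizes the protease-resistant core of ovine PrP from both BSE and classical scrapie, which suits that purpose. It would be a weak basis for telling the strains apart, but we already know what each donor received and are not trying to type the recipients. An N-terminal antibody would therefore add blots without changing our table.

Incomplete digestion could leave normal PrP that looks like a positive, particularly in transgenic brain. Our age-matched negatives should reveal that, and the markers and reference strains let us check for the expected shifted, three-band pattern. Leftover inoculum also seems an unlikely explanation for a clear signal after the months these infections take. Duplicate blots, coding and two readers cover most of the remaining technical error, and resistant PrP generally keeps well in frozen tissue.

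False negatives are more plausible, especially with muscle, where infectivity may be low and a first-passage mouse could die before much PrP accumulates. Immunohistochemistry will help with borderline brains, although it cannot exclude infection in those that blot cleanly negative. A second passage might uncover some, but it would cost many mice and probably a year or more to answer a different question. With twelve recipients, a zero means no transmission was detected, and it remains compatible with a modest true attack rate. Likewise, survival reflects both dose and strain, so we can compare tissues within each agent without reading the times as titers.

None of this gives us a reason to alter the analysis. We will run the coded, duplicate Sha31 blots as planned, send equivocal brains to immunohistochemistry, and tabulate first-passage attack rates and survival by donor tissue for each agent.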